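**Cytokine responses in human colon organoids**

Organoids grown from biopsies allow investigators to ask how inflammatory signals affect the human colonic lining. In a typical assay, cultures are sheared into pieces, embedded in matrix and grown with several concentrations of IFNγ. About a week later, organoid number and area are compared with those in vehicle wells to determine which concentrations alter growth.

Each organoid counted has first survived shearing and then grown. In mouse intestinal cultures, even 0.25 ng/mL IFNγ impairs establishment when given immediately, but not after 90 minutes, so dosing at plating can mimic growth inhibition. Plate in cytokine-free medium and dose after a fixed recovery, such as 24 hours. Limit exposure to about four days, since five can deplete stem cells.

These timings need checking in human lines. Compare organoids formed per fragment after immediate and delayed dosing, each against vehicle. Higher doses, such as 5 ng/mL, can harm human colon organoids despite recovery.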